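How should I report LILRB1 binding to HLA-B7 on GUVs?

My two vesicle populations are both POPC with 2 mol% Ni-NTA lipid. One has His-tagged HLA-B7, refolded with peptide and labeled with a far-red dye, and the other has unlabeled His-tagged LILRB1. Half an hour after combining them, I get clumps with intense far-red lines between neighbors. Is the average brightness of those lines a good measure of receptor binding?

Vesicles bearing refolded, labeled class I molecules can clump and develop those lines all by themselves, so your average may overstate LILRB1 binding. The evidence comes from a single lab, so test your own material.

Leave out the LILRB1 vesicles and keep HLA loading constant. With background removed, calculate line intensity / (free membrane A + free membrane B) over at least three preparations. A mean above 1, while a lipid dye gives about 1, reveals self-binding. Then give the LILRB1 vesicles their own color and report HLA–LILRB1 contacts separately from that baseline.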